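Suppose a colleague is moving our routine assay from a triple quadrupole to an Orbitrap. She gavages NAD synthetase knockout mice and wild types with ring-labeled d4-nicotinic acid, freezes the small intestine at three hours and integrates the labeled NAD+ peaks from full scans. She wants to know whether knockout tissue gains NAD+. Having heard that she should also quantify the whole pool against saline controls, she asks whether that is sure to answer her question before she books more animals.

Yes. Absolute amounts compared with saline measure expansion of the pool whatever reaction produces it, on either instrument. Her present readout falls short because this dosing raises unlabeled NAD+ in knockout intestine, bringing the total close to that of dosed wild types. Better mass resolution on the labeled peaks cannot recover a gain that sits at M+0.

She should run dosed and saline animals of each genotype together, with NAD+ standard curves in the same batch. From the full scans, she should extract M+0 through M+4, correct for natural abundance and convert to amount per mg of tissue. M+3 plus M+4 gives labeled NAD+, and the sum of all five gives the total.

For each genotype, she then calculates Δ = mean(dosed) − mean(saline), with a confidence interval, separately for unlabeled, labeled and total NAD+. Comparing ΔM+0 with Δtotal shows how much of the gain her original integration left out.

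My recommendation is to book the animals and make Δtotal the reported response.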